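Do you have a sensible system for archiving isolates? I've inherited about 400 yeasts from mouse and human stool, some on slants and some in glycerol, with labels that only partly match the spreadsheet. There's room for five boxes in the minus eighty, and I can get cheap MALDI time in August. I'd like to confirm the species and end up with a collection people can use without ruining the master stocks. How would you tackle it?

I'd build a master bank and a separate working bank, both from purified, identified cultures. Five 100-place boxes won't hold two sets of cryovials, so use four for masters and the fifth for working vials of popular strains.

Start by giving every tube a permanent number, photographing its label and recording any spreadsheet conflicts. Rescue the slants first, since they die soonest, adding a little broth to dried ones. Streak onto YPD or Sabouraud at 25 to 30°C, using chromogenic agar to spot mixtures. Handle unknowns at BSL-2.

Grow one colony per morphotype and freeze it in 15 to 20% glycerol, with printed cryolabels. Batches of about 40 are manageable. In August, run MALDI on fresh streaks from those masters, so each identification belongs to the stored vial. Use duplicate spots with formic acid, then full extraction for poor scores and ITS sequencing for anything unresolved. MALDI won't establish which host an isolate came from, so leave doubtful origins flagged.

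Users should scrape working vials on dry ice, while one curator opens masters only to make new working stocks. If people will screen the whole collection, make the working copy in five 96-well plates instead, space permitting, though cross-contamination is easier. Keep the originals until the new stocks have regrown, and put irreplaceable isolates in another lab's freezer too.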